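On adjacent slices of infected tissue, a probe for all malaria parasites can light up more of them than the species probes combined. The narrower probes miss targets that are there, possibly because folded RNA keeps them out.

Melting-curve genotyping can similarly overlook an allele with a mismatch under a primer, probably through weaker amplification. Sequencing from outside primers uncovers it. In both cases, a target neglected by one method is found by another that recognises it differently.

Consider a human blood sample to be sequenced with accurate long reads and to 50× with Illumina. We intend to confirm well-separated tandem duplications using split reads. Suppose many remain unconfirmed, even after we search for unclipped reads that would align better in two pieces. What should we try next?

Both searches draw on one set of reads, so neither can find what sequencing failed to deliver. The junction may be another unstained parasite or unamplified allele, with long reads providing the outside view. Stopping here would wrongly dismiss many junctions as identical to the reference. In fact, some three quarters of unsupported duplications are distinguishable but seldom crossed by correct reads, probably reflecting poor sequencing.

Reconstruct each allele accurately from long reads, including 2 kb flanks. Slide a read-length window across the breakpoint, recording how often adding the duplication to the reference improves alignment. Separately, count real reads that cross without error. Improvement in under 30% of windows marks an uninformative junction. At least 50%, with fewer than five clean reads, points to sequencing. If both measures are high, examine aligner and caller thresholds.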